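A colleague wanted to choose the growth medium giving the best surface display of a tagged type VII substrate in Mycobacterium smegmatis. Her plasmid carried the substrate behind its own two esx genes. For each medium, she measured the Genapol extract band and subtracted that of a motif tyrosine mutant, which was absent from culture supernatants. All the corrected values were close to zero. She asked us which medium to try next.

Hold off on new media, because the subtraction may have erased real signal. A motif mutant that is no longer released can still be fully extractable. Build a baseline strain lacking both plasmid esx genes, with the promoter, substrate ribosome-binding site and tagged coding region unchanged. This option is better supported, though hardly tested across proteins. In each medium, blot cells, supernatant, extract and pellet alongside lysis and surface markers. If the substrate is clearly made but missing from extract and supernatant, recalculate against that strain and rank the media again.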